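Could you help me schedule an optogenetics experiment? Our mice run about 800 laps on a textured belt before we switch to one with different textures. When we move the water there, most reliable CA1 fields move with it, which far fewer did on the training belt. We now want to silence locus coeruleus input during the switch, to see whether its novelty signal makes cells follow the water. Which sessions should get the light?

First establish that novelty is responsible, because your switch also introduces the second environment. There, CA1 can turn mostly goal-referenced and remain so despite equal training. In unsilenced mice, move the water half a belt before any switch, on first exposure, and after 800 second-belt laps. Retest unswitched controls alongside them. If the bias fades, target first exposure. If it lasts, reframe the experiment around history. Run this pilot because persistence has only slim tactile-belt support, and labs differ inexplicably, with virtual reality retaining spatial coding and gaining little goal referencing.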